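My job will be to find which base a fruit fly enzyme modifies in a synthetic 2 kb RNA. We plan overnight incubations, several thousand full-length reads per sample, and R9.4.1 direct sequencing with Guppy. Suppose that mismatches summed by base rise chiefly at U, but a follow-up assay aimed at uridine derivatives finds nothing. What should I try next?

Too few reads would be the usual suspect, but thousands are ample for a transcript-wide average. What bothers me is that the follow-up would have been chosen by asking which class of call fails most. An instrument that blends adjacent units can fail at its weakest class whichever unit has changed, probably because those calls have so little margin.

In this pore about five nucleotides contribute together, and the weak class is U. Its pooled mismatches can rise most even when the modification is on C, as with biotinylated cytidine. That is only a suspicion for this enzyme, but I could waste months refining an assay for the wrong nucleoside.

I would return to the reads first. Using several independent untreated preparations, I'd subtract the control error rate at each position, then tally reference bases among the 100 highest and 100 lowest sites. A candidate must exceed both its bottom share and its transcript share, and show no enrichment between controls. If known standards on this sequence also rank correctly, I'll aim the next chemical assay at that base.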